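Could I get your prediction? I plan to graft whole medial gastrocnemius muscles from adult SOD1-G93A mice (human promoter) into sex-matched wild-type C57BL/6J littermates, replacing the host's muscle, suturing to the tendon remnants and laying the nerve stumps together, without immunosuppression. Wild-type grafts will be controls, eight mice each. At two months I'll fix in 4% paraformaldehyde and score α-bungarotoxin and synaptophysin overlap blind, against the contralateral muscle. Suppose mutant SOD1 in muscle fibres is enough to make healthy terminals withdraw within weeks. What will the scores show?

Let's draw what happens to a graft. With its blood supply cut, most fibres die and regenerate from satellite cells, and host axons grow in over roughly two to four weeks. That leaves about a month of contact before we fix, which is enough for the withdrawal we are supposing. Surgery alone will leave some endplates vacant, so the contralateral muscle gives us a ceiling, and the comparison that cancels surgical damage is mutant graft against wild-type graft.

Now, would the nerves actually meet mutant muscle? If host cells rebuilt the graft or the transgene fell silent, we would get a false negative. But regeneration comes mainly from the graft's own surviving satellite cells, and the human SOD1 promoter is broadly active, including in muscle. Fibres also share protein among many nuclei, so some host contribution would only dilute a highly expressed product. We would need near-complete replacement or silencing, and neither is likely.

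Next we ask what doesn't cancel. Only the mutant graft carries human SOD1, which is foreign to the host, so an immune response could damage that group selectively. With sex and background matched, though, we have one intracellular protein, closely related to the mouse version, as the main mismatch. Some response is possible, but I would not expect wholesale graft loss as the likeliest outcome. Staining spare sections for human SOD1 and T cells would confirm that we have intact, expressing fibres, and would help us attribute any denervation correctly.

So we should see nearly complete overlap contralaterally, mostly reinnervated endplates with a somewhat lower score in wild-type grafts, and clearly lower scores in SOD1-G93A grafts. The mutant grafts will have more bungarotoxin-positive endplates with partial or absent synaptophysin. That deficit relative to wild-type grafts is the muscle's effect, although one time point cannot distinguish withdrawal from failure to form stable contacts.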